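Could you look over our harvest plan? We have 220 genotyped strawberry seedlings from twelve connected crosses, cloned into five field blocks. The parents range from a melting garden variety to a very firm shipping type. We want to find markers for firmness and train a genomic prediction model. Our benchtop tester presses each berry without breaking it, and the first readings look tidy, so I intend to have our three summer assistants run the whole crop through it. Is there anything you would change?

Yes. Have your assistants score skin and flesh separately by hand, and make those your two primary traits. Trained hands can capture much more genetic signal than non-destructive compression, which may leave you with no associations at all. The suspected reason, still untested, is that compression blends skin, flesh, size and turgor. Some loci also push skin and flesh in opposite directions.

1. Train all three assistants together on two nine-point scales. A thumb rub rates skin from 1, very fragile, to 9, very strong. A gentle squeeze rates flesh from 1, very soft, to 9, very firm.

2. Pick three ripe primary or secondary berries per plot in every block, and assess them that day. Use the tester first, since handling softens fruit. Record both scores, assessor and picking date for each berry.

3. Fit each trait separately as score = genotype + picking date + assessor + error, with genotype fixed and date and assessor random. Check those random terms and block by likelihood ratio tests, since date can absorb block effects. Take the adjusted genotype means, weighted by replication, into mapping.

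4. Refit with genotype random to calculate H² = Vg/(Vg + Ve/r) for skin, flesh and compression. Vg is genotypic variance, Ve is residual variance and r is the number of replicates.

5. For each trait, train predictions on 80% of genotypes and correlate them with the means of the other 20%. Average about 100 random splits.

6. Keep both hand scores unless the tester matches them on heritability and prediction. Merely correlating with them is insufficient. If many loci contribute, favor genomic prediction over single-marker selection.

The evidence for this advice is narrow, so your own comparison matters. Hands may struggle among uniformly firm lines, and more fruit or steadier temperatures might help the tester. Destructive penetrometers are a separate option worth testing on spare berries.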